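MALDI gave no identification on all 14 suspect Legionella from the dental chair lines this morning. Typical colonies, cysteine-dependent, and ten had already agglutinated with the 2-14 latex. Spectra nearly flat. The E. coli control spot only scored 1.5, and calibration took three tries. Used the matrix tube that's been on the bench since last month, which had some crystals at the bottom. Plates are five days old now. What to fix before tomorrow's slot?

I'll replace the matrix first. Crystals after a month on the bench suggest evaporation, and the poor E. coli score and difficult calibration point to a problem with the whole run. The isolates still look like Legionella, so the ten latex positives can be reported under the usual procedure.

I need fresh HCCA at 10 mg/mL in fresh 50% acetonitrile, 47.5% water and 2.5% TFA, vortexed until fully dissolved, plus a clean target and fresh calibrant. I'll date the tube, keep it capped and dark, and replace it weekly.

Today I'll also streak all 14 heavily onto BCYE at 36°C, since older growth can score less well. Subcultures may need 48 to 72 hours, so I'll keep the originals to use tomorrow if necessary.

Before spotting everything, I want calibration to pass first time and E. coli to score at least 2.0. Spotting the control with old and new matrix will test the diagnosis. Then I'll run thin duplicate smears with 1 µL of 70% formic acid, dried before adding 1 µL of matrix.

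If fresh calibrant still fails on another target, I'll call service about the source, laser or detector. If only the isolates stay weak, I'll do an ethanol and formic acid extraction on young growth. Good spectra without a match would mean checking library coverage.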